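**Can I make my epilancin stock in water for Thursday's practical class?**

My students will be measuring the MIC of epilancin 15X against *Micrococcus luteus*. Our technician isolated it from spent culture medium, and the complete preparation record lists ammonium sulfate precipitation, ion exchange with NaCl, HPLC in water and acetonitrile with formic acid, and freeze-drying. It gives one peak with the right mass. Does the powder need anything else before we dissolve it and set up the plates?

Water is fine, and you can go ahead on Thursday.

An extra step is needed when a peptide of this family has met trifluoroacetic acid, typically in the HPLC solvent or during cleavage from a synthesis resin. The lingering trifluoroacetate can mask much of its potency, so you would freeze-dry it from 2 mM HCl three or more times first. Your record shows a natural product purified with formic acid, with no TFA at any stage. That treatment would just use up time and material.

Make the stock in sterile water and measure its concentration, as the powder's weight is not all peptide. Have the class prepare a twofold series in broth, with final concentrations of 20 down to roughly 0.01 µM, and add the usual inoculum. Include a well without peptide and another without cells. Incubate under your normal conditions for *M. luteus*, then read the lowest concentration that stays clear.

Ask for replicates, and tell the students that disagreeing with the next bench by one well is normal for this assay.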